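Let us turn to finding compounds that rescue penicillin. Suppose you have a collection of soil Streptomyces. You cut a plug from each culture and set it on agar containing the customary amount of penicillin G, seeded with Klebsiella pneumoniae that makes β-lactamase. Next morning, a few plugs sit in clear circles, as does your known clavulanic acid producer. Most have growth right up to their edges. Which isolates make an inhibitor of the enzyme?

You cannot yet rule any of them out. A circle appears only where enough penicillin survives to stop growth. At the customary 6 µg/mL, even a partly disabled enzyme can probably keep up, so a modest producer looks like an empty plug. Supply ten times as much penicillin, and that same partial inhibition can become visible.

Now, you may object that the control worked. It did, but it floods the agar with inhibitor. Hearing a shout does not prove that you could hear a whisper.

So pour three matched plates, at 0, 6 and 60 µg/mL, and put every isolate on all three. Read the zero plate first, because clearing there signals an antibiotic and leaves the inhibitor question open. Otherwise, clearing at both doses gives you a candidate, and clearing only at 60 suggests a weaker or less plentiful inhibitor. Confirm either in a nitrocefin enzyme assay.

Sixty rests on limited evidence, so check it in your own hands. Sterile plugs should do nothing, and if the lawn thins, titrate to the highest dose allowing even growth. Only after three blank plates should you write "not detected," along with your conditions.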